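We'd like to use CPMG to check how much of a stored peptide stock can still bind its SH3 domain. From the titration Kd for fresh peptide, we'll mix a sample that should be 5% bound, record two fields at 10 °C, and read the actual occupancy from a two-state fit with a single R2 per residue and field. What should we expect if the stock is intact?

Your readout is a free parameter sitting beside an untested constraint, and any error in a constraint has to surface somewhere else. When an evolutionary tree is dated with its root pinned in the wrong place, for example, the branch durations are distorted to suit it.

You would be pinning the bound R2 to the free value. Even short, weak ligands can switch between bound conformations, making the complex relax much faster. If yours does, the known response is an underestimated occupancy, enough to inflate the apparent Kd about tenfold, although that figure rests on one domain. Intact peptide could therefore read well below 5%, with good curves and correct |Δω|, and you might discard a sound stock.

Look first at the end of the fresh peptide's titration. Binding-site peaks that stay weak, beyond residual free-bound broadening, are the warning. Then record dispersion with fresh peptide and fit it twice: your way, and with occupancy fixed from the titration Kd and the bound R2 free. If your way reads low and the other puts large R2 values on the weak peaks, judge the stored stock by titration instead.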